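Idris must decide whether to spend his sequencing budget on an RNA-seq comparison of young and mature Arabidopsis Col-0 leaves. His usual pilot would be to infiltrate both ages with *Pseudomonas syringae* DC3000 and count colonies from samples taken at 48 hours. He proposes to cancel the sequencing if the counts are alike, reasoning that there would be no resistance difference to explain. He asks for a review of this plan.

Cancellation here rests entirely on wild-type DC3000, which can grow about equally in young and mature Col-0 leaves even when a coronatine-deficient (cor−) mutant grows more in the young. Idris could abandon a real phenotype.

His pilot should include both strains, infiltrated separately at OD600 0.0002 in 10 mM MgCl₂, with both ages drawn from the same plants. Once day-zero counts agree, he should estimate each strain's 48-hour young-minus-mature difference in mean log₁₀ CFU/cm², with confidence intervals, and test age × strain.

Is adding cor− certain to uncover a difference? No. It can expose one that wild type misses, but laboratories report mixed outcomes, and the pattern isn't established for other doses or sampling times. The pilot is his check on his own plants. Even a positive result won't identify the defense pathway responsible.

If the intervals are too broad, he should repeat before spending. If both sit closely around zero, he can record no detectable difference and redirect the money. If either strain shows a clear gap, he should proceed with sequencing.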